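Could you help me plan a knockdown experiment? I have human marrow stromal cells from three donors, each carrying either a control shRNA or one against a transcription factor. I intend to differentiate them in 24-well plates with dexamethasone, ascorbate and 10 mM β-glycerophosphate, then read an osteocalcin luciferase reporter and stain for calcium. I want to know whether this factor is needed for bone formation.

First, swap β-glycerophosphate for 3 mM sodium phosphate adjusted to pH 7.4. Otherwise donor, time in culture, feeding and any knockdown effect on alkaline phosphatase will change free phosphate, which can move osteocalcin by itself.

Second, reserve wells for chemistry, because even infrared can overlook precipitation. After four weeks, wash them with phosphate-free saline, extract with 1 M HCl, and run colour assays for both ions. Treat calcium-to-phosphate molar ratios well short of 1.63 as suspect.

Published findings conflict, so check that used medium from both arms contains similar, stable phosphate.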